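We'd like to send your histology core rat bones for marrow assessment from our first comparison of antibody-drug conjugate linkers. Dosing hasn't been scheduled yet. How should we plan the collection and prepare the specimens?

Plan to send the sternum and one femur from each rat in 10% neutral buffered formalin, plus unfixed marrow smears from the other femur. Please contact us before fixing the dosing date so we can agree on necropsy days, decalcification and stains.

For an auristatin or similar payload, I'd collect around day 4 or 5 after a single dose, when acute marrow depletion should be evident, and from a recovery group at day 14 to 21. If you can afford only one time, choose the early one, since marrow can repopulate before blood counts recover. However, if you're testing whether a protease-resistant MMAE linker spares the marrow, dose on days 1, 8, 15 and 22 and prioritize collection on day 29. Early injury seems mainly to track hydrophobicity, while injury from linker cleavage may take several doses to show. Aim for five rats per group per time, including age-matched vehicle controls and your reference linker. Take EDTA blood at necropsy for a full count with reticulocytes.

Make the smears first, within a few minutes of euthanasia. Split one femur, pick up marrow with a fine brush moistened with serum, and make three or four slides. Air-dry them and pack them separately, because even formalin fumes spoil the staining. Practicing on a spare carcass is well worth it.

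Trim the muscle from the sternum and the other femur, and cut across the femoral shaft to let fixative in, keeping the distal end intact. Fix in 10 to 20 volumes of formalin for about 48 hours at room temperature, and don't freeze them. If delivery will be delayed, transfer them to 70% ethanol. Include spleen, thymus and liver to help distinguish compensatory blood production, stress and other toxicity.

Leave decalcification to us, but tell us if you may want immunohistochemistry. EDTA preserves antigens best and takes roughly two to three weeks, while formic acid takes a few days and is fine for routine H&E sections.

Handle all groups identically and mix their necropsy order. Send leakproof containers labeled by animal, with a sheet listing treatment, dose, collection time, time in fixative, body weights and blood counts.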